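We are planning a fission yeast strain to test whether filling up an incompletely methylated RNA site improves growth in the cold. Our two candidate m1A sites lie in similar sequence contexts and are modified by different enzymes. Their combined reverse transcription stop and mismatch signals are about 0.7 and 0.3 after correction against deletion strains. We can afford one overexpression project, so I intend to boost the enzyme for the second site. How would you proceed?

Measure both occupancies by LC-MS before building the strain, because the second site may already be full. Reverse transcriptase can read through m1A and insert the correct T, at rates that differ even between similar contexts. Assuming equal recovery of stopped and read-through products, your 0.3 means somewhere from 30% to 100% methylated. It cannot tell you which site has more room to rise.

Purify the target RNA from the wild-type and single-deletion preparations you sequenced. Digest it to nucleosides with an isotope-labelled internal standard, then calculate m1A per molecule as (m1A/A) × its adenosine count. Provided each deletion removes only its own site from that RNA, the decrease gives that site's occupancy. Check that the contributions account for the wild-type total. A curve made from short matching oligonucleotides cannot reliably supply these values.

Overexpress an enzyme only if its site falls short of full occupancy by clearly more than the roughly 10% measurement error. Keep signal divided by occupancy as that site's detection probability for semi-quantitative screening of transformants under an unchanged protocol.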